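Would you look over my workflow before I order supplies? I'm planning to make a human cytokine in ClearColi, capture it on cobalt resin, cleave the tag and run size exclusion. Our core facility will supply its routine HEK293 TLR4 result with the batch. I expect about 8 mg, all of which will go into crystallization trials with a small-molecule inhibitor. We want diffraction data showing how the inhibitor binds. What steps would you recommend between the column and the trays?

Your workflow is suitable as it stands. The one addition that might come to mind is polymyxin B resin, and whether you need it depends on where the protein is going.

That step matters for immune cell experiments. Affinity-purified ClearColi protein can be negative in a TLR4 test and still strongly activate THP-1 reporters with added TLR4, MD2 and CD14. The resin strongly reduces that activity, as established for one cobalt-purified protein on one clone. For such work, you would compare treated and untreated samples at matched concentrations on those reporters, or use mammalian expression.

All of your protein is going into crystallization drops. Although it is a cytokine, nothing in a diffraction experiment responds to bacterial ligands. Extra cleanup would take time and risk losing material, so follow the usual route.

1. Run the cobalt fractions on a gel and pool those with clean, full-length protein.
2. Exchange into a buffer that suits your protease, removing the imidazole, and cleave the tag.
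3. Pass the digest back over cobalt to capture free tag and uncleaved protein, and collect the flow-through.
4. Run size exclusion and keep the peak corresponding to the expected oligomeric state, leaving out aggregates.
5. Confirm identity and homogeneity, for example by intact mass and light scattering.
6. Concentrate the protein while watching for precipitation, and measure the final concentration.
7. Add the inhibitor, using a solvent level the protein tolerates, and spin out any insoluble material.
8. Set up screens, optimize the hits and collect diffraction data. Inspect the difference density before modeling the inhibitor.

File the facility's TLR4 result with the batch record, since it has no bearing on the structure. Leave polymyxin resin and THP-1 cells off your order, and take the purified protein straight into trays.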